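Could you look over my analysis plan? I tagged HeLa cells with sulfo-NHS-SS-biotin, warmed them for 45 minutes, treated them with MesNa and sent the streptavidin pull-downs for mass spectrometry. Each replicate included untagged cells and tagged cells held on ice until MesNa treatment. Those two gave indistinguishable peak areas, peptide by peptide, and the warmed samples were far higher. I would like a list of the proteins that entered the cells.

Go ahead with your usual analysis, subtracting the ice control from each peptide and listing proteins that stand clearly above it. Surface biotin that outlasts MesNa can pass for uptake, and when it is substantial, you would mask it with free streptavidin on intact cells and wash before lysis. However, your tagged ice control matches untagged cells in the very measurement you are using, so there is no detectable remainder to mask. Stripping success is mixed across labs, so keep checking both controls in later batches.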